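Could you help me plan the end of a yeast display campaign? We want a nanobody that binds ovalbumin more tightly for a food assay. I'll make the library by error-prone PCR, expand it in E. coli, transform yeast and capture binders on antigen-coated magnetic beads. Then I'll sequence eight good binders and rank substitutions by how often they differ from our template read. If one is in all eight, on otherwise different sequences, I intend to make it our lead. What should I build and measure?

Add one sample before you build anything: clones that have never met the beads. In error-prone PCR libraries passed through E. coli into yeast, a mutation can already be in most clones before selection. How widely this occurs across genes and kits is unknown, so look for it in yours.

Your ranking depends on the answer. A substitution that does nothing, starting at frequency f, will be in eight independent binders with probability f^8. At 90%, that is about 43%. Differences elsewhere in those binders do not change the calculation, and the template read cannot supply f.

First, reserve part of the exact pool you will use for capture. Isolate about four clones from it at random and sequence the whole nanobody gene.

Second, compare those reads with your binders. If the unselected clones have the recurring substitution, regard it as probable background and give priority to changes that distinguish one binder from another. To choose among those, which may include passengers, try different substitutions that fall close together and have similar chemistry, such as several that add bulk to one loop.

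If the unselected clones lack it, it probably did not dominate the pool and remains a candidate. Sequence a larger sample before describing it as enriched, since four clones miss a variant at 20% about four times in ten. If you end up with no unselected material, record its effect as unknown until it has been tested.

Third, make the recurring substitution and your other candidates as single mutants of a sequence-verified parent. Titrate ovalbumin against each alongside that parent. Should an unshared change show no gain, add it to a parent containing the recurring substitution and compare those two, as it may work only in that context.

Choose as your lead a variant that binds more tightly than its matching parent.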